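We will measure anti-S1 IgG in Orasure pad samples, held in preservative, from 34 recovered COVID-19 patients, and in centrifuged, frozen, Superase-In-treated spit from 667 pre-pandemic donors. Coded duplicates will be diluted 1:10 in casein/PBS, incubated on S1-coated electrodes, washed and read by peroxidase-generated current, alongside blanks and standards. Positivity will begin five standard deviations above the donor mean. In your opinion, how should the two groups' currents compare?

The recovered patients should give clearly larger currents, with most exceeding the cutoff, while nearly all pre-pandemic donors cluster near background. A few patients with weak or waning responses may read negative.

Anti-S1 IgG retains peroxidase on the electrode, and pre-pandemic donors should have little, since S1 cross-reacts poorly with antibodies to seasonal coronaviruses.

The collection methods differ, but to create this separation they would have to raise nonspecific signal by more than five donor standard deviations. That is unlikely after tenfold dilution in casein and washing, which removes preservative before readout. Pads collect IgG-rich fluid that the preservative then dilutes, and centrifugation leaves IgG in solution, so collection may alter the exact ratio without changing the expected result.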